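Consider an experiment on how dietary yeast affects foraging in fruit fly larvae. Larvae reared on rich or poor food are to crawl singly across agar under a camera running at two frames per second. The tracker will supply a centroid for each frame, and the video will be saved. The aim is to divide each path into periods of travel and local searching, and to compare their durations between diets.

A hidden Markov model suits this task, but its emission distribution needs testing. The usual Gaussian choice can break tracks into states lasting only seconds, as bench experience shows for C. elegans at one frame per second. Neither that failure nor its remedy, Student's t emissions, is established for larvae, so fit both.

Give the two models identical features: a reversal flag, plus asinh-transformed speed, acceleration magnitude and sideways acceleration. For the t model, use three degrees of freedom, making the density of the continuous features proportional to |C|^(−1/2)(1+q)^(−3). Here q = (x−μ)ᵀC⁻¹(x−μ), with state mean μ and covariance C. In both models, pool C across states and fix the switching probability near Δt/τ, starting with τ = 86,400 s.

Now watch the video at the switches. If they mark real brief behaviors, adjust τ to your timescale or add states. Otherwise, if both fits fragment, inspect the tracking, then try binning frames or raising τ. If neither fragments, keep the Gaussians. If only the Gaussian fit fragments, compare the diets using t.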